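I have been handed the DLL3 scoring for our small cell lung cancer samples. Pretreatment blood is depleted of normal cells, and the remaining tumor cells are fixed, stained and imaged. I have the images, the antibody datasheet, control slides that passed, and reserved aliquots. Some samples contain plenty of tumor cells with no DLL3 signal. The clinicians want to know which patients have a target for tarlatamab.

A quick "target absent" could steer a potential responder away from treatment. Tarlatamab binds outside the cell, so I need to look up our antibody's epitope first. If it lies in the cytoplasmic tail, altered splicing might erase my signal while leaving the drug's site intact. Passing controls tell me nothing about a patient's isoforms, and scoring extra cells would only repeat the error.

If it is a tail antibody, I will label those samples "cytoplasmic epitope not detected; tarlatamab binding undetermined". Then I will stain a reserved aliquot, without permeabilization, using a validated extracellular antibody. I will also amplify and sequence the tail-encoding part of the transcript beside a control that stains positive, because total RNA counts cannot separate isoforms.

Surface signal together with altered tail splicing would point to a false negative. Two negative stains and little transcript would point to low expression in the sampled cells.

The evidence for this mechanism is thin, and these checks lack clinical validation. Low scores remain unfavorable on average, but nobody should be denied treatment on my stain alone.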